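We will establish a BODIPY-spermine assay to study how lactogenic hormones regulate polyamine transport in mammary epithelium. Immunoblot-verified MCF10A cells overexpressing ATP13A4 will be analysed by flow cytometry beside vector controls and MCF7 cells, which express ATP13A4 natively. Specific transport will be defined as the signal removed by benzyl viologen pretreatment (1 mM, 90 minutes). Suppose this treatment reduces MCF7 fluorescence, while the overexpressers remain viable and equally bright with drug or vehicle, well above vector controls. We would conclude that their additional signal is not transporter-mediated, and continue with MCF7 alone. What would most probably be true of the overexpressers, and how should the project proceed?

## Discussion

The overexpressers are much brighter than vector controls in the same background, which already points towards ATP13A4. Surface binding or trapping in an expanded endosomal compartment could produce that, and an immunoblot does not establish activity. Dye entering dead cells is unlikely, though, since they remain viable.

The case against transport therefore rests entirely on benzyl viologen doing the same thing in both lines. It inhibits polyamine uptake, but I would not treat it as a selective, direct ATP13A4 blocker. Uptake probably involves surface binding and endocytosis before export into the cytosol, and the drug could act at a step that limits MCF7 but not your overexpressers. MCF7 also has other candidate transporters, including ATP13A3, so its response does not show that ATP13A4 was inhibited. Moreover, viologens undergo redox cycling, and 1 mM for 90 minutes could lower uptake through metabolic stress to different degrees in a tumour line and MCF10A. Excess transport capacity could further mask partial inhibition.

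MCF7 thus shows that the compound is active, without showing that all transport is sensitive to it. Your definition would score any resistant transport as background. Continuing with MCF7 alone would also leave you studying hormone responses in a cancer line, using a subtraction that might shift whenever hormones change redox metabolism.

Most probably, the overexpressers have real ATP13A4-dependent uptake that is insensitive to benzyl viologen under these conditions. I am fairly confident of that reading, though much less sure of the reason for the resistance. Keep them, and define ATP13A4-specific uptake against MCF10A cells expressing a catalytically dead mutant, with the phosphorylated aspartate replaced, at comparable abundance and localisation. If the mutant falls to vector levels, proceed to the hormone experiments with that matched pair.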